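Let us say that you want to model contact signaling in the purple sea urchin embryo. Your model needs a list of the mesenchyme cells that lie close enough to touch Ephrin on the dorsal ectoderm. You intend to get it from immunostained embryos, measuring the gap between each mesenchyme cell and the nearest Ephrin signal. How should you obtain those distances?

Measure them in embryos fixed in PEM, a buffer that stabilizes the cytoskeleton. Twenty minutes in a modified PEM fixative does the job. You will then find most dorsal Ephrin staining on cytonemes, basal threads reaching up to 15 µm into the blastocoel. Everyday formaldehyde or methanol lights up the proper tissue but misses those threads, though the evidence there is limited. Measure only to cell bodies, and you could exclude cells within touching distance. Whether signaling requires the threads is a separate question, but build your contact list from PEM images, threads included.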